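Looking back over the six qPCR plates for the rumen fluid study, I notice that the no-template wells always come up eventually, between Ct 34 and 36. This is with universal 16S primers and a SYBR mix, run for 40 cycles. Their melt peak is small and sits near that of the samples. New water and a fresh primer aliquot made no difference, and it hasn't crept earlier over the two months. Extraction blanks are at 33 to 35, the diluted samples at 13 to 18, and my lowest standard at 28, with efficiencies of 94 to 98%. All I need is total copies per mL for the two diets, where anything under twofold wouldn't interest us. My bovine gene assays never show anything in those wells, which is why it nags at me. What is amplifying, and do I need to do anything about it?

It's almost certainly trace bacterial DNA in the master mix, and you don't need to fix it. Polymerase is made in bacteria, and universal 16S primers detect the residue, whereas your bovine primers have nothing to recognise. That fits the sample-like melt peak, the steady Ct and the lack of change with fresh water and primers.

Your weakest sample is 15 cycles ahead of your earliest blank, so background contributes less than 0.01% of its signal, nowhere near a twofold difference. Even your lowest standard is six cycles clear of the no-template wells, making their contribution about 2% at most, and your efficiencies are good.

Keep all six plates and calculate copies per mL as planned, allowing for dilution, elution volume and the volume of rumen fluid extracted. There's no need to subtract background or buy cleaner reagents. Compare the diets on log-transformed values, and report the control Ct ranges in your methods, with the lowest standard as your lower limit of quantification.

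Carry on including both controls, and only investigate if they move towards Ct 30 or 31, which would suggest new contamination from standards or amplicons.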